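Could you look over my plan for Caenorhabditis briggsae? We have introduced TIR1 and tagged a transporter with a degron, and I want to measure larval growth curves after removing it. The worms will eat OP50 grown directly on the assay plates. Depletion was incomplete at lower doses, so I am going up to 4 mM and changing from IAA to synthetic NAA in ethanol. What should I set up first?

Swapping IAA for NAA is the common way to protect the food, but at 4 mM both ethanol-dissolved acids can leave thinner lawns than water-dissolved K-NAA, the potassium salt. Hunger could then mimic transporter loss.

Begin with small growth curves on K-NAA and IAA side by side, adding untagged worms and solvent-matched controls for each. Either may reveal a defect more clearly, so run both before accepting a slight effect. The supporting evidence is narrow and comes from C. elegans work, so compare your own equally seeded lawns before adding larvae.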